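Reading quickly, I would have decided that the membrane ligase AMFR is unsuited to substrate tagging. Fused almost whole to an enzyme that marks bound proteins, it is expressed but labels hardly anything. Yet short soluble pieces work, even on a membrane-anchored substrate, possibly because the enzyme has better access.

What I take from this is that a lightly altered protein can fail where a heavily altered one works. Now to my own job.

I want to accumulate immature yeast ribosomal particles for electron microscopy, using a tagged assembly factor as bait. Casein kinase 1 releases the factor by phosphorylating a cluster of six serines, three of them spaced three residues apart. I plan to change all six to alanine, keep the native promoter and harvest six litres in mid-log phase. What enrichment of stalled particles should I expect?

I am counting on the biggest alteration to break the process most thoroughly. But further changes can remove the very obstacle that a smaller change leaves behind. A factor lacking just its main kinase sites resembles the long AMFR fusion: nearly intact, and stuck. The six-alanine factor resembles the short pieces that work again, though for a different reason. Its extra substitutions probably loosen its grip, so that it leaves without phosphorylation. I could get no enrichment at all, and wrongly decide that this intermediate can't be trapped.

Unlike the ligase people, I want the construct that fails. So before growing litres, I'll build the mutant with only the three regularly spaced serines changed, since they fit the kinase's consensus. Alongside it go overlapping pairs within that trio, the trio plus one neighbour, and the full mutant. I'll compare small cultures with wild type for growth, RNA processing and the factor's position on gradients. The large preparation goes to whichever mutant stays on the particle best, however few serines it lacks.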